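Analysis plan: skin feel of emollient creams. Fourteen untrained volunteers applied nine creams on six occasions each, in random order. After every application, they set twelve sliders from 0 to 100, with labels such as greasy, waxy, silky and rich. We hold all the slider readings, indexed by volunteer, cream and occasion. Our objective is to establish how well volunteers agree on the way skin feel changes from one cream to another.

The primary outcome will be agreement on distances between creams. One volunteer may register a change on "greasy" that another registers on "rich." Correlating matching sliders would count this as disagreement, even after subtracting slider means, because the change sits in different columns.

For each volunteer, we will average the readings into a cream-by-slider table. We will run principal component analysis on that table, centered but unstandardized, and retain 95% of the variance. Euclidean distances between the creams' scores will give 36 unique values, excluding the diagonal. We will calculate Pearson's r between these lists for every pair of volunteers and report the mean. The slider-level correlation will appear alongside it as a measure of shared vocabulary.

We will jackknife volunteers for a confidence interval and shuffle each volunteer's cream labels to estimate chance agreement. If the creams form two obvious groups, we will repeat the analysis within each, since one division can produce high agreement alone. Conclusions will concern which creams feel relatively alike, without claiming identical sensations.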